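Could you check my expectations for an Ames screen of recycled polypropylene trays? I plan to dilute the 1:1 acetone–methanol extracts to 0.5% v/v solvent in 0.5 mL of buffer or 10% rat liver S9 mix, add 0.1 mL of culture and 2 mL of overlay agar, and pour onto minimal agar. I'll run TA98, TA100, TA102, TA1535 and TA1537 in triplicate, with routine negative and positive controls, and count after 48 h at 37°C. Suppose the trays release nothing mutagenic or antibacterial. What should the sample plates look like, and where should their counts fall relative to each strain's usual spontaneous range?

With nothing active coming from the trays, the only thing left to affect the bacteria is the acetone and methanol. Could they kill cells or add revertants? At 0.5% of 0.5 mL, you have 2.5 µL of solvent per plate, which is about 0.1% once the culture and overlay are added. Plate incorporation assays routinely tolerate 50 µL or more of these solvents, and neither is mutagenic in these strains, with or without S9. Your dose is at least twentyfold lower, so it won't move the counts.

That leaves spontaneous reversion while the cells use up the trace histidine. Your own historical ranges are the best guide, but rough counts per plate are 20–50 for TA98, 75–200 for TA100, 200–400 for TA102, and 5–25 for TA1535 and TA1537, with small shifts when S9 is present.

The sample plates should therefore look like the negative controls, with scattered colonies over an even, faintly hazy lawn, and counts within each strain's usual spontaneous range, both with and without S9.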